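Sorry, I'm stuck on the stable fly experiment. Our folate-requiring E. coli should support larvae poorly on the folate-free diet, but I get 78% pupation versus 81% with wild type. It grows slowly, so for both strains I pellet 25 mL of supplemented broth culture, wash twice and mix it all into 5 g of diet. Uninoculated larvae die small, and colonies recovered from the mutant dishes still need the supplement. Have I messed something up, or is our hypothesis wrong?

Your hypothesis may be fine. I suspect you're feeding the larvae folate in that large pellet, since washing doesn't remove what the cells stored in supplemented broth. Your controls argue against reversion or a diet that is sufficient alone.

- Titrate both strains at matched cell numbers, from your current dose down to 1:10,000. A gap appearing at lower doses would support carryover.
- Deplete the mutant's stores with a few hours in unsupplemented minimal medium first.
- Include heat-killed mutant at the current dose. Good pupation would show that the pellet alone suffices.
- Add a mutant plus supplement group to test rescue.

Count CFU in the diet too, since a mutant that can't multiply may simply provide too little food. If so, compare equal biomass grown with limiting and ample supplement.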